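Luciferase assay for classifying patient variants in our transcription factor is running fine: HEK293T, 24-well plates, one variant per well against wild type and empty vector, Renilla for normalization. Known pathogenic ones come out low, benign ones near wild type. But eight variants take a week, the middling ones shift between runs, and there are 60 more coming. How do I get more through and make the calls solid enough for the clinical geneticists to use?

Move to 96-well plates and calibrate against known variants. With quadruplicate wells, about 16 variants plus controls fit on a plate, so all 60 take four plates per run. Start with 15,000 to 20,000 cells and 100 ng total DNA per well, reverse transfect from master mixes in white plates, and read at 24 to 48 hours. If cloning is the bottleneck, buy the variants as sequence-verified plasmids.

The drift probably comes from single wells, DNA prep quality and saturation. Titrate wild-type plasmid and use a dose on the linear part of the curve, since excess protein hides partial defects. Check that your factor doesn't alter Renilla. Put wild type, empty vector, and a pathogenic and benign control on every plate, scaling empty vector to 0% and wild type to 100%. Do three runs on separate days with at least two DNA preps, counting runs as your replicates.

For clinical use, follow the ClinGen PS3/BS3 recommendations (Brnich and colleagues, 2019). At least 11 independently classified pathogenic and benign controls can support moderate evidence, while strong evidence needs more and a formal OddsPath calculation. Agree normal, abnormal and indeterminate ranges with the geneticists beforehand.

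Reproducibly middling variants may be real hypomorphs, so report them as indeterminate and follow up with a dose response and western blot. Flag possible splice variants too, because cDNA assays miss those.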